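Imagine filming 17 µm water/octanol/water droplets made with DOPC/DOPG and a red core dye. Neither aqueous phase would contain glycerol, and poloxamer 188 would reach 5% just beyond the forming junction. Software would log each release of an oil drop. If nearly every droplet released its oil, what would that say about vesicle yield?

Start with N droplets. Each becomes an intact oil-free vesicle, stays capped or ruptures, so N = V + C + R.

Oil comes free in the first and third cases, so the software measures V + R. A reading near N shows that C is small, but fits V = 0 as well as V = N. Dye retention measures V + C, so it cannot isolate V either. To obtain the yield V/N, label the membrane and count objects that both hold dye and lack a cap.

The distinction matters because R can approach N at 5% poloxamer without glycerol. For reasons still unknown, laboratories disagree on this outcome. Measure V and C yourself in small runs at 5% and 0.1% w/v, holding delivery constant. Sparse vesicles with free oil and red surroundings confirm a large R.

If R is large in both, investigate osmotic mismatch or handling. If V is sufficient at 5%, stay there. If R is large only at 5%, take up the whole salt-free 0.1% recipe, with nothing added beyond the junction.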